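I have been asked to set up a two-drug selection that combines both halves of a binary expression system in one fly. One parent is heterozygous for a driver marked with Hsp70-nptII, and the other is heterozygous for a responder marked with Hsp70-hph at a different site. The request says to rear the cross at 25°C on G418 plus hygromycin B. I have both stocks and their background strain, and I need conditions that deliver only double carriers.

I can't assume the shared promoter protects equally. Basal Hsp70 expression can cover G418, puromycin and blasticidin but fall short for hph, and weakening the hygromycin would admit driver-only flies. I'll plan 30-minute shocks at 37°C, beginning 24 hours after setup and repeating on days 3, 5 and 7. Since site also matters, I'll titrate each drug against carriers and non-carriers, with and without heat, taking the lowest dose that kills all non-carriers and spares carriers. Together, the drugs should leave about a quarter of the equally heated vehicle yield. I'll verify that, and check both inserts by PCR.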